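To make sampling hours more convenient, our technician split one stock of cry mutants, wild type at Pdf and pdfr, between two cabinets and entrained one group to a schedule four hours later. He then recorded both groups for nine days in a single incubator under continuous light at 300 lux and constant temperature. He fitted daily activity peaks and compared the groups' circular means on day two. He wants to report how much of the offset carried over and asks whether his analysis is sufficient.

Put both groups' peaks on the same time axis and compare their circular means, as he has done. Use the earlier group's projected lights-on as zero for every fly, because referring each group to its own schedule would subtract the very offset he wants to measure.

A single light level can mislead when flies lack PDF or its receptor as well as CRY. Their activity phase varies so much with brightness that an apparent delay can disappear or become an advance, and they need testing at several intensities. His flies all come from one cry stock with intact PDF signaling. Such flies keep nearly the same phase from about 30 to 1,000 lux, so his recording at 300 lux answers the question.

He can finish in the ordinary way.

1. Inspect the actograms, remove dead flies and apply the same rhythmicity criterion to both groups. State how many remain.
2. Take each fly's fitted cosine peak from the same recording day and convert it to an angle by multiplying the hour by 2π/24.
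3. Average the sines and cosines within each group. Calculate atan2(mean sine, mean cosine) and multiply by 24/2π to return to hours.
4. Subtract the early-schedule mean from the late-schedule mean, and wrap the result as ((difference + 12) mod 24) − 12. A positive value means that the late-schedule flies peaked later.
5. Bootstrap individual flies within groups for a 95% confidence interval, and compare that interval with the intended four hours.
6. Estimate periods from the full records to confirm that the groups are not drifting apart, and repeat with a fresh batch as for any behavioral result.

His report should give the offset and its interval alongside the lamp type, intensity and temperature. The analysis is sound, and he can use it to plan his sampling.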